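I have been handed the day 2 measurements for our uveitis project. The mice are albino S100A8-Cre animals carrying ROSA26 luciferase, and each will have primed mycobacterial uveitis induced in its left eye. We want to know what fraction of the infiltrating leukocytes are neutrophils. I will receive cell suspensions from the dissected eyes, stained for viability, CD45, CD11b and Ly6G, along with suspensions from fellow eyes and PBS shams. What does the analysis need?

The strain makes me pause for a moment. When these mice are imaged alive during acute uveitis, the inflamed eye is not reliably brighter than its partner, even though neutrophils dominate the infiltrate. If my job were to follow the influx by bioluminescence, I would ask for LysM-Cre and accept a broadly myeloid readout.

But my data will come from antibody-stained cells in a cytometer. Ly6G staining depends on neither where Cre is active nor whether luciferase works, and light from the skin has no part in the measurement. Whatever lies behind the imaging failure, it cannot reach this result, so I have no reason to request different mice.

The ordinary gating will do. I will exclude debris, doublets and dead cells, select CD45-positive leukocytes, and count those positive for both CD11b and Ly6G. Dividing that count by all live CD45-positive cells gives the neutrophil share. I will show event counts too, since control eyes may yield few leukocytes. I am keeping the strain and running the standard flow analysis.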